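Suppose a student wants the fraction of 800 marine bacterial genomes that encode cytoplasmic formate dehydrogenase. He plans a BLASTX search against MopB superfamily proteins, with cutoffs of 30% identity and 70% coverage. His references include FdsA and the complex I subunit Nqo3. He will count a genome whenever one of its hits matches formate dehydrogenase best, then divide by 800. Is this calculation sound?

Begin with how a label arises. An alignment score sums substitution scores over hundreds of positions and subtracts gap penalties. The highest total supplies the name, and nothing in that rule requires any particular residue.

Formate dehydrogenase, however, requires cysteine or selenocysteine as its metal ligand. Labeled genomes therefore divide as L = C + A + U. Here C have at least one hit with the ligand, A have only hits lacking it, and U are unresolved. His fraction, L/800, equals the supported fraction, C/800, only when A and U are zero.

He cannot assume that, because apparent Nqo3 subunits can receive this label despite Nqo3 references. Their shared fold might explain it, but evidence is thin and the rate unknown.

To obtain C, he should translate and align every hit, regardless of score. Sequences incomplete between the N-terminal iron-sulfur cluster and the ligand are set aside. In the others he reads the ligand position, counting in-frame UGA as candidate selenocysteine. The gain in accuracy is unmeasured. If many hits fail, he should inspect the neighbors of a few dozen, excluding those beside nuo genes and rechecking those beside formate dehydrogenase partners. He should then report C/800, with U stated separately.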